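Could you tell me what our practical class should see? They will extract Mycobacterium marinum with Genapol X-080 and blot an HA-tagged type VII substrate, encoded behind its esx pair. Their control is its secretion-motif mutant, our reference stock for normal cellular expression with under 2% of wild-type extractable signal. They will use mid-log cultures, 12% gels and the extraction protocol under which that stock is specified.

You are relying on a small alteration to give a zero, and a supposedly disabled system can keep enough activity to raise the baseline. In cultured cells, for instance, a receptor inhibitor that silences the response to the growth factor BMP only weakens the same signal triggered by TGF-β.

With substrates like yours, a motif mutant can vanish from the medium yet stay fully extractable, making real signal look like background. That is why deleting the esx pair is the first choice for an untested protein.

The trouble requires leftover extractable signal, however, and your stock's specification excludes it under this very protocol. Use the mutant as planned. Expect bands in both whole-cell lanes, a clear band in the wild-type extract, and little or nothing in the mutant extract.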